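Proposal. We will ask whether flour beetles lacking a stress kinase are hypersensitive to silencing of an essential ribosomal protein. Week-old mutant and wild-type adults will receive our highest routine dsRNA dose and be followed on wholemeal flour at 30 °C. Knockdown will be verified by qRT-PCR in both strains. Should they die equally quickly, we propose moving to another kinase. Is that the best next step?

Review. Unequal silencing is the obvious concern, but the qRT-PCR already covers it. My reservation is that a negative verdict would rest on a single, extreme challenge to an indispensable process. Stress responses can probably make up for a limited shortfall, while a collapse is fatal with or without them.

The top dose may leave so little ribosome production that wild-type beetles get no benefit from their kinase. You would then abandon a good candidate. I can only suspect this in beetles, but it is easily tested.

Because maximal knockdown can conceal sensitivity by killing both genotypes at once, the fallback should be weaker RNAi. Inject wild type with tenfold dilutions of dsRNA at constant volume, then refine the range until survival is shortened clearly but modestly. Compare both strains at two such doses, alongside matched control-dsRNA injections. A protective kinase should reveal itself through a greater proportional loss of survival in the mutant. Change candidates only if the strains still coincide under partial knockdown.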